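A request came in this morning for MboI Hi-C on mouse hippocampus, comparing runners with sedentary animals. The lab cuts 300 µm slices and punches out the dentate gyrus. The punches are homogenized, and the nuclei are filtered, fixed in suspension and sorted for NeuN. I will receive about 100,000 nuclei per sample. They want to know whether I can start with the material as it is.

The 300 µm figure deserves a moment's thought. Thickness matters when MboI has to act inside an intact piece of fixed tissue, as when cells are kept in position for later microdissection. In that setting, digestion can be poor above roughly 10 µm, and I would ask for thinner sections.

Here the slices only serve to locate the dentate gyrus. The punches are homogenized before any enzyme is added, so MboI will meet individual nuclei surrounded by buffer. The thickness of the original slice has no bearing on its access. Cutting thinner would just fragment the nuclei they want to sort.

I will accept the samples and run ordinary in situ Hi-C. That means permeabilizing with SDS, quenching with Triton X-100, digesting with MboI, filling in with biotin and ligating, followed by crosslink reversal, shearing and biotin pull-down. I will keep my usual gel aliquots to check digestion and ligation, and put runners and controls in every batch. I can tell the lab that their preparation is fine.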